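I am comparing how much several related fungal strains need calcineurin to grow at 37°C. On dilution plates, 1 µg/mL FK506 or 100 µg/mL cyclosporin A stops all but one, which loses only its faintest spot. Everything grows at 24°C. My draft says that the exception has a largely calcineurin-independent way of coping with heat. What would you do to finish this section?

Hold that claim until you have deleted the catalytic subunit, which will probably hurt more than either drug. Although the drugs use different binding proteins, both can leave calcineurin partly active in one strain. Sensitive relatives only establish that your stocks work.

1. Obtain two independent deletions per background, preferably with native-locus complementation.
2. Spot fivefold dilutions of parents and mutants on vehicle and both drugs for 48 hours at 24°C and 37°C.
3. Compare untreated mutants with untreated parents, discounting defects at 24°C. Losing n spots means roughly a 5^n-fold reduction.
4. Suspect incomplete inhibition if deletion exceeds the drug effect, and additional targets if drugs impair mutants.
5. Shift warm plates to 24°C for 48 hours to separate arrest from death.
6. Rank backgrounds again in triplicate shaken cultures at both temperatures for up to 96 hours. A mutant's advantage on agar can vanish here.

The supporting evidence is limited, so measure your own gap. Unless off-target toxicity dominates, that single lost spot is probably a minimum.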